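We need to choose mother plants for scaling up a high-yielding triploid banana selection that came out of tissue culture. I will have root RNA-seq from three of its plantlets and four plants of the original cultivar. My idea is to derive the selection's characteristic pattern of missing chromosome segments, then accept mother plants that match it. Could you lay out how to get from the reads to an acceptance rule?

Plantlets bearing the same line name can have different megabase-scale allele losses, and a single plant can contain more than one genotype. This has been shown for one chromosome in one triploid banana line, so find out whether yours has a single pattern before matching plants to it. If you define the pattern by what all three plantlets share, one exception can remove a loss carried by nine plants in ten. Your acceptance rule would then ignore the selection's main change.

Start by listing sites that are heterozygous in all four original plants. Accept calls only where depth exceeds 10 and each called allele has more than five reads.

Make three separate comparisons, one per plantlet, and chart the positions that turn homozygous. Carry forward every cluster covering neighboring genes, including those unique to one plantlet. Ignore lone, shallow calls surrounded by normal ratios. To judge the noise, chart each original plant against the other three.

Design genomic DNA assays for several sites in each cluster that rises above that noise. These will separate true allele loss from silencing.

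Then learn how common each pattern is. I suggest roots from about 50 plantlets, along with three leaves, one stem, one rhizome and three roots from each of three plants, and the same tissues from the original cultivar. That layout is advice, with no head-to-head test behind it. Include the organs, because roots can show virtually complete loss while the shoot still holds some of the allele.

If you also want SNPs for checking labels, require those to agree across plants and validate them independently.

Base your acceptance rule on the DNA-confirmed types and their yield records. Test both roots and leaves of each candidate mother, keep different types in separate batches, and recheck their offspring before you scale up.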